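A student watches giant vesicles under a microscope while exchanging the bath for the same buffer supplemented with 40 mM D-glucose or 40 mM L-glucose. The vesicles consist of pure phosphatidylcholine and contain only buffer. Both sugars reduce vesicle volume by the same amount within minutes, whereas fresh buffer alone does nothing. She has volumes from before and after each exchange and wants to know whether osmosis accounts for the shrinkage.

Start with what can generate each change from baseline. Let O be the osmotic effect, G a nonosmotic effect common to both sugars, and M an effect specific to D-glucose. If these add, then

ΔD = O + G + M, and ΔL = O + G.

Equal responses imply M = 0 but leave O and G inseparable. In a living animal, G can matter, because L-glucose shares glucose's reactivity and can trigger the same biological response. Equimolar sorbitol is then needed to estimate O separately.

These vesicles, however, are only phosphatidylcholine and buffer. They have no proteins or signaling pathways through which either sugar could provoke such a response, and their volume over minutes reports water movement. G drops out, leaving ΔD = ΔL = O. The ordinary osmotic reading holds without another control.

Water crosses the bilayer far faster than glucose, so the amount of trapped solute stays essentially constant. For initial osmolarity C and added osmolarity c,

C × V(before) = (C + c) × V(after).

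She should compare her volume ratios with C/(C + c), taking c as about 40 mOsm/L.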